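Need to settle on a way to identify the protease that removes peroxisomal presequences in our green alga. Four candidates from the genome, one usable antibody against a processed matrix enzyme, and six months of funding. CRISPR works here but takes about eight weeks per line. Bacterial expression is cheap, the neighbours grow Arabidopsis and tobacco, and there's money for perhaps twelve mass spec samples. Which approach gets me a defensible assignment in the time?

Knock out all four candidates in parallel now, with two guides each, and blot for precursor accumulation. Prioritise any DEG15 homologue with a predicted peroxisomal targeting signal, and check that your gel can resolve the expected shift.

During those eight weeks, express the candidates and precursors in bacteria and test cleavage, with catalytic mutants as controls. Use thiolase and citrate synthase if they carry presequences in your alga, since some precursors, notably plant malate dehydrogenase, can be cut correctly by unrelated proteases. Build rescue constructs too, then use months three to five for complementation, or double knockouts if the singles suggest redundancy. Spend the mass spec samples on comparing cleavage sites in vitro and in the alga.

Loss of processing in two independent lines and rescue make a defensible assignment. Direct cleavage at the correct sites strengthens it, but failure doesn't exclude a candidate, as even soluble bacterial enzyme may lack processing activity. If knockouts are lethal or the proteins insoluble, complement Arabidopsis deg15 instead, so request that seed now.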